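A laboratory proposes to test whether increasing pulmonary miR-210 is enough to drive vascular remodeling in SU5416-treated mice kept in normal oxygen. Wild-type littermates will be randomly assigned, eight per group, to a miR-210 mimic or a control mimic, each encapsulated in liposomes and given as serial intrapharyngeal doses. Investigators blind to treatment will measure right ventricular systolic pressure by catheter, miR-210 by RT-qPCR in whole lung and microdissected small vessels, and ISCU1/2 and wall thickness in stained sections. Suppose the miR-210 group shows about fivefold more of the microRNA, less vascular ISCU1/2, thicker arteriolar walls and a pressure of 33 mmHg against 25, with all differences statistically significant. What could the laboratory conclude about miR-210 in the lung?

I start with the delivery, because liposomes, synthetic RNA duplexes and repeated aspiration can all inflame a lung. Both groups receive all three, however. To explain the result, the miR-210 sequence would have to be irritating enough beyond the control to add 8 mmHg and thicken arterioles. That is possible, but much less likely than on-target action when its established targets, ISCU1/2, fall in those vessels.

I also wonder whether RT-qPCR is counting mimic trapped in endosomes or left in airways. It probably counts some, so fivefold may overstate the active increase. Still, the microdissected vessels and reduced vascular ISCU1/2 indicate that functional mimic arrived.

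SU5416 is certainly not inert, since it blocks VEGF receptors and stresses the endothelium. Being common to both groups, it defines the setting without confounding the comparison.

I think the laboratory can conclude that raising pulmonary miR-210 is sufficient to drive arteriolar remodeling and a moderate rise in right ventricular systolic pressure in SU5416-treated mice, without hypoxia. The result is consistent with action through ISCU1/2, although it does not establish that mechanism, identify the responsible cell type or show sufficiency without SU5416.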